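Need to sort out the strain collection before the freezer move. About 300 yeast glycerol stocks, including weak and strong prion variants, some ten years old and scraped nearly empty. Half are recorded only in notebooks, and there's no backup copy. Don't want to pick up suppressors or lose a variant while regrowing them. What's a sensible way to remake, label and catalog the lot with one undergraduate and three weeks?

Regrow from patches rather than single colonies, which could fix a suppressor or altered variant. Spend three days building one spreadsheet of number, genotype, variant, plasmids, notebook page and box position. Then revive about 40 daily, emptiest first, leaving week three for stragglers.

Scrape tubes on dry ice onto YPD, or selective medium for plasmids, and grow two to three days at 30 degrees. Suspend each patch in 15% glycerol and freeze duplicates with printed cryolabels, in separate minus 80 freezers. Rescue empty tubes by rinsing with medium.

Spot that same suspension on marker plates and, for color reporters, quarter-strength YPD beside weak, strong and cured controls. Score these yourself, and retest several colonies from anything mixed. Keep each original until its replacement has revived and passed.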